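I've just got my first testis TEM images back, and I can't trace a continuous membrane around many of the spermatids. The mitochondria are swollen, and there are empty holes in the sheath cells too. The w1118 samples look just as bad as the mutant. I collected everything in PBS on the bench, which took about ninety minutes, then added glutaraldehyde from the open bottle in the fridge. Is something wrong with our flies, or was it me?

It was almost certainly the preparation, since w1118 looks equally bad. Ninety minutes in PBS is the main suspect, and old glutaraldehyde may have contributed. Next time:

- Move each pair of testes into fixative within a minute or two of dissection.
- Use 2.5% EM grade glutaraldehyde from a fresh ampoule in 0.1 M cacodylate or phosphate, pH 7.2 to 7.4, handled in a hood.
- Fix for an hour or two at room temperature, then overnight at 4°C, and postfix in 1% osmium for an hour.

Run a few controls first. If they still look poor, go over buffer osmolarity, osmication and dehydration with the facility. Don't score the current images, because damaged membranes can mimic an individualization defect.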